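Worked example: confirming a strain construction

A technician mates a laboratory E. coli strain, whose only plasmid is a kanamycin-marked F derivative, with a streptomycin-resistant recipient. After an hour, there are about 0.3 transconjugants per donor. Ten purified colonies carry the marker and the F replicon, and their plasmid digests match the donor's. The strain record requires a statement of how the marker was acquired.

Recipient choice becomes a concern when a donor with several plasmids transfers a marker rarely, near 10^-7 per donor or below. Different strains may then recover different rearrangements, although reports conflict, and one checks by comparing recipients and re-mating the products from a common host.

This donor's sole plasmid transfers efficiently and arrives unaltered, so those extra crosses are unnecessary. The technician should record ordinary conjugation of the F derivative, note the recipient, conditions and frequency, and freeze a verified colony.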